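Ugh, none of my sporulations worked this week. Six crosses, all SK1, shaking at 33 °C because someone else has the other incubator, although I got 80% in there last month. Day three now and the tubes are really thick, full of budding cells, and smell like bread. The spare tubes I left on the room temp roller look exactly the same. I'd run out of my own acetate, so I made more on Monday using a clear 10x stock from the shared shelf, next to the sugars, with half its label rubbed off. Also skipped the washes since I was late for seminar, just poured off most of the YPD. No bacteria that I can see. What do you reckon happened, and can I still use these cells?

I reckon that stock was 20% glucose. Thick, budding cultures that smell like bread are fermenting sugar, which represses sporulation, and the leftover YPD would have supplied nitrogen for growth. Skipping washes can hurt by itself, but is unlikely to explain that much growth. The incubator is off the hook, since the room temperature tubes failed too.

To confirm, put a glucose test strip in a little diluted stock. A negative wouldn't exclude another sugar, so discard Monday's medium regardless and flag the bottle.

The cells should be fine to reuse. Make fresh 1% potassium acetate from powder, adding any supplements your strains need. Dilute each cross into YPD overnight, then grow in YPA from an OD600 of 0.2 for about 14 hours. Wash twice in water, resuspend in acetate at an OD600 of 1.5 to 2, and shake with plenty of air, ideally at 30 °C, though 33 °C has worked for you. SK1 should give plenty of asci in 24 to 48 hours.

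If you only need a few tetrads, also wash some cells today and put them straight into fresh acetate at that density, which may save you two days. Include last month's diploid as a control, and streak each cross on YPD so you have clean colonies to fall back on.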